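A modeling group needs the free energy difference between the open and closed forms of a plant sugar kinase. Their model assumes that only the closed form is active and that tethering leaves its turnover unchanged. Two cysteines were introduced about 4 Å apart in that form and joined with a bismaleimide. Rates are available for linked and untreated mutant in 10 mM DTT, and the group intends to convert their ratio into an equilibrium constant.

A quick conversion could make closing look far too favorable. Such close cysteines can spontaneously form a disulfide that withstands 10 mM DTT, so expect locked molecules in the untreated sample.

Let f be the disulfide-locked fraction and p the probability that a free molecule is closed. With additive activities and equally effective locks, the untreated/linked ratio is

r = f + (1 − f)p.

Apparent activation, 1/r, therefore cannot exceed 1/f. The closing energy, ΔG = −RT ln[p/(1 − p)], requires p, which r approximates only when f is much smaller than p.

Reductant lowers f without cleaving bismaleimide links. Hence, measure both samples and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Proportional inhibition cancels in r, whereas disulfide opening lowers it. Take p from the low plateau, using the mildest sufficient incubation and maintaining that DTT concentration throughout to stop f rebounding.

The decline may start only above roughly 50 mM, although evidence is limited to one helicase. Before reporting ΔG, confirm that f is negligible by acid quenching, denaturing alkylation and mass spectrometry.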